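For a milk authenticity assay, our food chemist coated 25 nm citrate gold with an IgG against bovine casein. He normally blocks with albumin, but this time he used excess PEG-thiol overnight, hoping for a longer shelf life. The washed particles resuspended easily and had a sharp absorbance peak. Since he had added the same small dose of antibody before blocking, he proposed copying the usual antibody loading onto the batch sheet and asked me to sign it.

I held off signing, because changing the blocker can change the loading. Adsorption may serve well with albumin, whereas overnight excess PEG-thiol plus washing can remove all detectable antibody, apparently by competing for the gold. That can happen even when the IgG goes on beforehand with room to spare. A sharp peak shows only that the particles are dispersed.

If he wants PEG, he should first couple the IgG to 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, whose sulfur end binds gold. The reaction takes 2.5 linkers per antibody and runs overnight at pH 8.6 and 4 °C. He can then load bare particles for two hours in the refrigerator, block, and wash, allowing for a loss of about half.

The batch sheet needs a measured value. He should determine particle moles by absorbance, free the protein with DTT and hot SDS, quantify it on a gel beside unmodified and PEGylated standards, and take the molar ratio of antibody to particles. Because labs disagree about how much adsorbed antibody survives, I suggested testing the present lot before discarding it.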